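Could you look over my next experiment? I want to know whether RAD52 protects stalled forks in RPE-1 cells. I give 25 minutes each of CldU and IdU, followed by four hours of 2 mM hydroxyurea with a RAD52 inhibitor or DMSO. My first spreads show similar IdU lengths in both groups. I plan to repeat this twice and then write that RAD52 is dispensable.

Add S1 nuclease to those repeats. Degradation can spare one labelled strand, which stains at full length until S1 removes it.

After stalling, permeabilise the cells and incubate them in S1 buffer, with or without 20 U/mL enzyme, for 30 minutes at 37°C. Then spread as usual. Run both groups with and without 50 µM mirin.

Compare IdU lengths against equally digested DMSO controls. Shortening that needs S1 and is rescued by mirin supports MRE11-dependent degradation. Evidence across cell lines is lacking, so let these pairs establish the effect in yours.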